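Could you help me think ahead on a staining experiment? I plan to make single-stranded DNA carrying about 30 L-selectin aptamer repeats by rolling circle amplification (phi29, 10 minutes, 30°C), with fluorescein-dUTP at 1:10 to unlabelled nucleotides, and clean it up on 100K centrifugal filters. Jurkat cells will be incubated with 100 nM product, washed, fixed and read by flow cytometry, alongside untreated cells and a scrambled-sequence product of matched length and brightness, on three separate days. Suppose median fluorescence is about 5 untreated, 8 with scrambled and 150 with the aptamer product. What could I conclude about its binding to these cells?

Picture a Jurkat cell coming out of culture with L-selectin on its microvilli. We spin it, resuspend it and add the DNA. Does it still carry the target? Activation, rough handling or long warm waits can make it shed L-selectin within minutes. But shedding would cost us signal, and a median of 150 says plenty of binding survived. We also fix after staining and washing, so the aptamer meets native protein.

Over the next minutes, our cell is bumped by long, negatively charged strands carrying fluorescein. These could cling to other surface components, or be swallowed if the cell is warm, and we might mistake that for recognition. However, the scrambled strand offers the same length, charge and brightness, and any dye that escaped the filters should be similar in both preparations. It adds just 3 units over background, against 145 for the aptamer. General stickiness would have to be nearly fifty times greater for the aptamer to explain that. Different folding could shift it somewhat, but hardly that far.

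Now we wash. A single aptamer might let go, but a strand with about 30 repeats can hold several receptors and rebind before drifting away. Some may be internalised before fixation, which would change where the fluorescence sits, but it would still reflect sequence-dependent capture. By the time our cell reaches the laser, it carries a fair record of what stayed with it through the washes.

So, if the three days agree, we can conclude that the product binds Jurkat cells strongly and in a sequence-dependent way at 100 nM, with about 19 times the scrambled fluorescence and little nonspecific binding. L-selectin is the likeliest target, given the aptamer and these cells. To demonstrate that directly we would add a competing antibody or L-selectin-negative cells, and an affinity would need a titration.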